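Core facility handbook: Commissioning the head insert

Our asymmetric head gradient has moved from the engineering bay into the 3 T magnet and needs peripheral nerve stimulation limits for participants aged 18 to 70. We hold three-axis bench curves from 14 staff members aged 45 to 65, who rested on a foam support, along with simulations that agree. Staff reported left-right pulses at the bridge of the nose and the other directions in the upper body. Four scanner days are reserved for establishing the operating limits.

1. **Measure left-right in the scanner first.** Its threshold can be more than a third lower than bench work and simulation suggest, even if the other axes roughly agree. A blanket 20% margin may therefore fail.

2. **Verify every head position by imaging.** Use the routine RF coil at the deepest working insertion, and log the glabella's offset from isocenter. One centimeter footward can add roughly 20 mT/m on this axis. Shoulders limit inward travel, so unverified placement probably overstates thresholds.

3. **Enroll 20–30 volunteers across our ages, including young adults.** Thresholds increase with age, most strongly left-right, and vary over twofold between people. Recalling only the original staff would preserve their bias.

4. **Find first sensation at several rise times.** Raise the amplitude, refine with small increments, and record where it is felt, which distinguishes facial from torso stimulation.

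5. **Repeat at 2 and 4 cm footward.** The sizes above derive from a single coil, and the shares due to position, age and anatomy are unsettled. We need our own slope.

6. **Model the yes-or-no responses.** Use logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ is zero-to-peak rise time, G is zero-to-peak amplitude, and φₖ are mean-centered age and axial offset. Retain anyone unstimulated at the hardware ceiling, because omitting them pulls the estimate down.

7. **Set limits for age 18 at full insertion.** This is our most sensitive intended condition. Compute G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 and leave a margin beneath it, because G50 stimulates one person in two.

8. **Reconcile the datasets before combining them.** Compare at equal age and position, then divide the residual difference by the position slope. The result shows whether a believable displacement could account for it.

9. **Keep any deliberate footward shift within about 2 cm.** Shifting permits stronger gradients, but distortion and lost resolution become limiting farther out. Confirm the shift on a localizer before relying on it.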